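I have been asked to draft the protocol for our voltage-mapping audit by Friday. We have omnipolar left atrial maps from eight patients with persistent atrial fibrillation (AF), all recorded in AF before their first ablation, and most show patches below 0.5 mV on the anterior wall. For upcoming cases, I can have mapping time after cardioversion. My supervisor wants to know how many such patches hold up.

These voltages come from muscle activated several times a second, and some muscle gives small signals only when driven that hard. If I remap only slowly, it recovers and I wrongly blame artefact. Most vanished patches, perhaps nine in ten, should return with rapid pacing. So I need bipolar maps at both 600 and 250 ms, with identical catheter, settings and pacing site. I will call patches fixed if below 0.5 mV at 600 ms, functional if only the faster map reproduces them, and unconfirmed if neither does.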